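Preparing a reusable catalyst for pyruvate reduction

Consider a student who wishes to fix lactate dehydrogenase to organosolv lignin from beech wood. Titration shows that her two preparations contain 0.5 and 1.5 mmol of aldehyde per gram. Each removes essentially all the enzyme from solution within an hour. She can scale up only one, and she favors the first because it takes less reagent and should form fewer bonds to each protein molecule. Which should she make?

She should start with 1.5 mmol/g. Lightly functionalized lignin can retain far less activity, probably because its uncovered hydrophobic surface damages protein more than additional bonds do. Complete uptake conceals this loss. Since the evidence is limited, she should confirm her choice by measuring activity per gram of both washed solids at equal loading and contact time. She should also offer enzyme to lignin whose aldehydes have been reduced with sodium borohydride. Strong binding there, together with poor activity after coupling, calls for a hydrophilic coating such as polyethyleneimine.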